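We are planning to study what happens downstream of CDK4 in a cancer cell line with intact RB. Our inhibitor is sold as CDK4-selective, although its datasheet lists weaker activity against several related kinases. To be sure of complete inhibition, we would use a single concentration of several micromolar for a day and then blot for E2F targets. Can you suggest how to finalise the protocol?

Your single micromolar dose stands out, because it need not give the deepest suppression. With atirmociclib in prostate cancer cells, several E2F targets partly recover at 4 µM, conceivably through inhibition of other CDKs. Your datasheet cannot predict whether your compound will follow suit. Compare your dose with vehicle and three lower ones by blot and DNA content, including an RB-deficient line and a more selective inhibitor. Keep it if markers stay low, G2/M does not rise and RB-deficient cells grow normally. Otherwise, choose a lower, marker-suppressing dose that arrests cells in G1.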